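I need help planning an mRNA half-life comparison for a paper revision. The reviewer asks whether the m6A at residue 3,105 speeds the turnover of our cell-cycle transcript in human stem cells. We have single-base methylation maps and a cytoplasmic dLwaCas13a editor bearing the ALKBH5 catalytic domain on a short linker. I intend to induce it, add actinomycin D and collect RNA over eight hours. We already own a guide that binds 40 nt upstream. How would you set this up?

Most people would reuse that upstream guide, reasoning that ALKBH5 needs unpaired RNA and other editors work from a distance. Yours would probably leave the mark intact, so unchanged half-lives would tell the reviewer nothing.

Make a spacer complementary to residues 3,091–3,118, spanning the adenosine, and try one other unique overlapping window. Before the time course, confirm demethylation by SELECT. Include your existing guide in that check, as the overlap requirement rests on limited evidence. Then compare decay using the best overlapping guide with active and inactive H204A editors, since coverage alone could affect turnover.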